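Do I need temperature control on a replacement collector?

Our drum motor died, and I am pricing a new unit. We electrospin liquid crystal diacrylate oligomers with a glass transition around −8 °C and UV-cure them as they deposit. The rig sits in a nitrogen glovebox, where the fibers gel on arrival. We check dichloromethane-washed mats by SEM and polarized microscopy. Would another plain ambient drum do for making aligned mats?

Yes, buy the plain drum. Heating becomes worth trying when soft acrylate fibers cure sluggishly in air, where oxygen inhibits polymerization and leaves them time to fuse and lose order. Under those conditions, a surface around 50 °C can help, apparently by bringing gelation forward. Yours are under nitrogen and gel as they arrive, so that delay is already gone, and there is no clear reason to expect a gain. Keep your existing light intensity and surface speed, collect at ambient temperature, and give the first mat your normal wash and imaging checks.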